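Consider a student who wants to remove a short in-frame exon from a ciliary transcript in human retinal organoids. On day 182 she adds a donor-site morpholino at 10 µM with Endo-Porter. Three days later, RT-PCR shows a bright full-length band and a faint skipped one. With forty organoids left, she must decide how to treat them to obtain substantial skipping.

Faint early bands arise because skipping in mature retinal organoids can take weeks to build. By week four, expect roughly a third of transcripts skipped after one dose, or over half with weekly dosing. Raising the concentration improves early skipping, but toxicity climbs from about 25 µM. She should therefore keep 10 µM, compare single and weekly doses, and harvest weekly for at least four weeks beside age-matched controls, calculating 100 × skipped / (skipped + full-length). These expectations rest on limited evidence, and her time course will test them.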